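When two things have the same size, a method that sorts by size reports both as whichever one was expected.

An antibody Fab fragment should contain one heavy and one light chain. Some heavy chains pair with each other instead, making a dimer of similar weight that fails to bind antigen. A routine gel then overstates purity.

DNA repair is often scored by restored cutting with the enzyme PstI. Yet nearby nicks on opposite strands can break unrepaired DNA into the same pieces, inflating apparent repair. In each case, one band has two sources.

**Exercise**

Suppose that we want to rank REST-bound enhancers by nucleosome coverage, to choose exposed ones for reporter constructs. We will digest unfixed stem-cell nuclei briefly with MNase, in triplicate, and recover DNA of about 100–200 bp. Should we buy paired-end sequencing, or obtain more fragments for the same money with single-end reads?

**Solution**

Here too, membership of a band stands in for identity, so anything protecting enough DNA will be scored as the expected particle. Bound REST sites can yield 122–137 bp fragments, probably protected by the factor's complex. Like the dimer counted as Fab, these could be counted as nucleosomes, making strongly bound enhancers look covered.

Choose paired ends, which give each fragment's length. Profile flanking nucleosomes at 162–188 bp, where light digestion leaves linker attached. Omit 138–161 bp, although it includes the canonical 147 bp, and track 122–137 bp separately. Findings vary between laboratories, so check these limits by plotting length against distance from the motif. Before ranking enhancers on the central signal, investigate its identity with REST ChIP and with H3 ChIP after light and heavier digestion.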